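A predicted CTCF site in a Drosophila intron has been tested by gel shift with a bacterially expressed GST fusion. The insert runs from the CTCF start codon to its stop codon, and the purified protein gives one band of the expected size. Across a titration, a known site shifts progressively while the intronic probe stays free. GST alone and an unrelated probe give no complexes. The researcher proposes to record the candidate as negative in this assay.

A shift appears when active protein holds a probe during electrophoresis. Its absence could therefore mean inactive protein, too little protein, an inadequate construct or a poorly bound sequence. Titration against the known site addresses the first two. The third arises with the isolated zinc fingers, which can miss sites that complete fly CTCF binds. This insert spans the whole coding sequence and its product is intact, so that concern does not apply. Only the sequence remains as an explanation. Record the candidate as negative under these conditions, as proposed.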